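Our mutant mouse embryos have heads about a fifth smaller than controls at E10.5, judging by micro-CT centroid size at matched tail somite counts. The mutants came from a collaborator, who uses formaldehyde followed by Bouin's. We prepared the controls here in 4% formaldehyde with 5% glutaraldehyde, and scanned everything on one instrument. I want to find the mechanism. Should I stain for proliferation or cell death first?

Only your mutants went into Bouin's, and that alone could produce the whole difference. It can reduce linear head size by a quarter or slightly more, beyond the 10–20% people tend to expect, whereas formaldehyde–glutaraldehyde takes roughly 2–8%.

Before staining anything, convert both groups to estimated fresh size. Divide mutant centroid sizes by 0.735 and scanned control values by 0.92, with no cube root. Heads that started out identical would show a ratio of 0.735 ÷ 0.92, or about 0.80, which is just what you describe.

These factors are thinly supported and do not hold in every lab, so they cannot settle the question. Split new litters of both genotypes between the fixatives. Photograph each embryo submerged in a consistent pose while fresh, once fixed, and once scanned, then divide the later mean sizes by the fresh mean. Pursue a mechanism if the deficit appears in fresh or identically processed embryos of matched stage.

Check any shape phenotype against the fresh photographs too. Bouin's alters shape, and scanning in air can distort even heads whose size is well preserved.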